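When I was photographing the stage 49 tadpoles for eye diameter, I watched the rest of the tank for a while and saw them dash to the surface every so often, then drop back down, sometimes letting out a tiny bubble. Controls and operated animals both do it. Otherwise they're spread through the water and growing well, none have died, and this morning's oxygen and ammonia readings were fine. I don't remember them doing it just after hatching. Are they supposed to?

Yes, that's normal air breathing. Xenopus tadpoles start using their lungs at around stage 46 to 47, so by stage 49 they regularly dart up, take a gulp and drop back, sometimes releasing a bubble. The air also helps with buoyancy. You didn't see it after hatching because their lungs weren't working yet.

With good water readings, steady growth and both groups doing it, there's nothing to fix. Just keep the surface reachable and free of food film, with an air gap under the lid, since they need access to inflate their lungs properly. Expect more trips after feeding or on warm days. I'd only recheck the water if they began crowding at the surface and staying there.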